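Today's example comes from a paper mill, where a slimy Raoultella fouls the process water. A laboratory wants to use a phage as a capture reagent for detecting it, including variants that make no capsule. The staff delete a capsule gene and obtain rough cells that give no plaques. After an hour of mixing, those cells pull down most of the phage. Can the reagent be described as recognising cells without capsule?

We cannot say yet, because we have not seen what those cells still make. In the related genus Klebsiella, a rough mutant, even a wcaJ deletion, can hold on to very large polysaccharide and collect most of a phage within an hour. Its equally rough sibling may collect next to nothing. If that happens here, the reagent could miss truly bare cells. The evidence is narrow and inconsistent, so you must try it in Raoultella yourselves.

Take the parent and at least two different capsule mutants. Extract about 10⁹ CFU apiece in hot phenol and water, and remove protein, nucleic acid and lipopolysaccharide. Separate the extracts by 12% SDS-PAGE, stain with alcian blue, and look near the top of each lane.

Next, give equal numbers of mutant cells 10 and 60 minutes with phage. Divide each free titre by its time-matched cell-free control, subtract from one, and multiply by 100. If that percentage rises only where large polymer survives, withhold the claim. Binding to cells with no detectable polymer would support it.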